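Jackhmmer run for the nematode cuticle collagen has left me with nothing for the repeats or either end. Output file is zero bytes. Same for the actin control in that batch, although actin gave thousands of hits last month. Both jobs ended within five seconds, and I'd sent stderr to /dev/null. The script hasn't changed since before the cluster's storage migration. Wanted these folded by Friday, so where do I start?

Your script is probably pointing at a database path that the migration broke. With actin also failing within seconds, jackhmmer almost certainly never searched, so this says nothing about your collagen.

Rerun the actin command in a short job on a compute node, with stderr going to a file. The error should tell you which of these you have:

1. The database has moved or is unreadable. Check it with ls -lL and head from that node, then update the path or ask IT to restore the mount or permissions.
2. The program or its environment has moved. Try jackhmmer -h, and reload the module or reinstall HMMER if it fails.
3. Your query or scratch paths are stale, or you're over quota. Check that the input is readable and that you can write a small test file.

Once actin gives thousands of hits again, resubmit the collagen. Keep stderr, and add set -euo pipefail so failures stop the script.

If it isn't fixed today, use the ColabFold notebook or AlphaFold Server, which run their own searches and should comfortably meet Friday. Submit three copies, since collagen is a trimer, and try the ends with a short stretch of adjoining repeats as separate jobs. The Gly-X-Y region may still predict poorly, in which case build it as an idealised triple helix.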